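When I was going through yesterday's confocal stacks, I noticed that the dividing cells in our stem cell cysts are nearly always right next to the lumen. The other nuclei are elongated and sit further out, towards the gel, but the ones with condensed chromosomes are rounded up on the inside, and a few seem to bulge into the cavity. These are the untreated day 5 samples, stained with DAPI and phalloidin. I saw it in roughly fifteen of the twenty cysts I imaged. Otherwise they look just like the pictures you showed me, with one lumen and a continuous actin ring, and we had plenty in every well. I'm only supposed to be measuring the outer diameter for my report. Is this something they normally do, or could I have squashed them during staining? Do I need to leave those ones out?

Yes, they normally do this, so keep those cysts in. The cells form an epithelium with its apical side facing the lumen. Before dividing, each nucleus moves towards that side and the cell rounds up, sometimes bulging into the cavity, then the daughter nuclei move back out. This is called interkinetic nuclear migration. Squashing would flatten or tear whole cysts, and wouldn't move just the dividing cells. Your single lumens and continuous actin rings suggest well-preserved samples, and the other five cysts may simply have had no cells caught dividing.

Measure all twenty the same way, using the slice where each cyst is widest and the outer edge of the phalloidin signal. For oval ones, average the longest diameter and the one at right angles to it.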